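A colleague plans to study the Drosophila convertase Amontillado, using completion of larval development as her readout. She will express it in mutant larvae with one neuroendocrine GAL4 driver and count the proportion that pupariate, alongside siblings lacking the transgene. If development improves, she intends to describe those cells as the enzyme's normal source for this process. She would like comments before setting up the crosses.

The sibling comparison is sound, but one driver can establish only sufficiency. In a C. elegans dauer assay, the corresponding enzyme, EGL-3, gives some rescue when aimed at neurons, intestine or even muscle, although its main substrates are neuronal. Why it does so is undecided. Worm labs also report differing patterns, with full rescue often limited to particular cells. Broad rescue is therefore something to check for in flies, without assuming it will occur.

She should add gut and muscle drivers, verify expression with a co-transcribed reporter, and test two or three lines per tissue against sibling controls. Neither added tissue should be presumed negative. If only the neuroendocrine driver works, those cells are her candidate. If others work, she can call them sufficient without inferring secretion, as weak driver leak can escape a reporter.

The most valuable addition is removing the native enzyme from candidate cells. It may not settle the matter if other sources compensate. I recommend proceeding with the expanded crosses and reserving "normal source" for a tissue where removal impairs development.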